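Meeting an early requirement says little about the requirements that follow. Today's reading gave a neat case. Bacterial genes containing a variable repeat get scored as active whenever the reading frame is intact. Yet an in-frame repeat that adds one amino acid can abolish detectable enzyme activity, for reasons unknown. Only assaying the product exposes the overcount.

That seems relevant to my next job.

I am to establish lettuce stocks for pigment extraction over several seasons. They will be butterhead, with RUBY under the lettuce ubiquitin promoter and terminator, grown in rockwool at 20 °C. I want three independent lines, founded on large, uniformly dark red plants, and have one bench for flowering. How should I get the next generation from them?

I would be passing founders on growth, with reproduction still untested, and so would overcount the usable ones. A handsome plant with yellow pollen is my intact reading frame, and filled seed is my enzyme product. If I simply waited for seed, I could lose whole lines.

The bacterial case can't tell me which step fails. In lettuce it is apparently the male side: these deep red plants set only about 0–50 selfed seeds, yet accept normal pollen. Unlike the dead enzyme, this defect can be bypassed.

A weaker cassette would sacrifice the pigment I want, so I'll raise at least six lines beside staggered wild-type sowings. From the first flower, I'll wipe wild-type pollen onto the stigmas, tag those heads and leave others to self. I'll harvest about two weeks later, expecting tens of progeny per line.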